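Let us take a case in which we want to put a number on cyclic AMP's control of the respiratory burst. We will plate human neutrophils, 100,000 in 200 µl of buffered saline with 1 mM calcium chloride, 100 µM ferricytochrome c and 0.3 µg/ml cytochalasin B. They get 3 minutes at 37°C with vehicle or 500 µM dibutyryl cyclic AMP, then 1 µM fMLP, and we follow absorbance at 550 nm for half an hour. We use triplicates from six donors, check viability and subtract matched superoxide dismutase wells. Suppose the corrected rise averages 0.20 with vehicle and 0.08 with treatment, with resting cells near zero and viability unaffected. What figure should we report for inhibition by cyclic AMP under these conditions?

The arithmetic is 1 − 0.08/0.20, or 60%, and your dismutase subtraction, quiet resting cells and unchanged viability support reading that as less superoxide release. What needs thought is whether cyclic AMP deserves the credit.

Dibutyryl cyclic AMP releases butyrate as it is converted to the active monobutyryl form, and butyrate can affect neutrophils. To change the interpretation, though, it would have to cause a sizeable share of that inhibition within minutes, since the fMLP burst is largely over within about five to ten minutes. Its effects through histone deacetylases and gene expression are too slow for that. Faster effects through the FFA2 receptor or acidification generally need high micromolar to millimolar concentrations. Your cells occupy only roughly 0.03 µl of the 200 µl, take up a tiny fraction of the compound, and let liberated butyrate diffuse away, so exposure should be far below that range. Meanwhile, cyclic AMP acting through protein kinase A is a well-established, rapid brake on the fMLP response. Sodium butyrate at 500 µM would be a generous control if you wanted one, but I would expect it to explain little of the effect.

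I also considered whether cytochrome c could run out and compress the vehicle signal. Assuming a path length of roughly 0.6 cm, a rise of 0.20 represents about 16 µM reduced out of the 100 µM supplied, so you have ample reserve.

I would report about 60% inhibition of fMLP-stimulated, dismutase-inhibitable superoxide production by 500 µM dibutyryl cyclic AMP, after a 3-minute pretreatment in cytochalasin B-treated neutrophils. Calculate the percentage within each donor and give the mean and confidence interval across the six. It is reasonable to attribute this to cyclic AMP signalling at that analogue dose, with no correction for butyrate.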